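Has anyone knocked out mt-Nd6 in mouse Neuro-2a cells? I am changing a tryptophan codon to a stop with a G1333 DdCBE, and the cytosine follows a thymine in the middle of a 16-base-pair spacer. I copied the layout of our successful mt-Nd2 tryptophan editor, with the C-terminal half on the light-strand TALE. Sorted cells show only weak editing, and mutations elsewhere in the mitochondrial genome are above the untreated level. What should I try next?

Swap the halves. G1333-C should go on the TALE recognizing the strand opposite a central target cytosine. Nd6 is encoded in the other direction from Nd2, so your cytosine is on the light strand. You therefore want G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. Evidence for such targets is limited, so sequence both versions side by side.

Then reduce expression with a 3′ hammerhead ribozyme, T2A linkage or both. This can bring the scattered mutations down to about background, but check that your stop is still installed efficiently.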